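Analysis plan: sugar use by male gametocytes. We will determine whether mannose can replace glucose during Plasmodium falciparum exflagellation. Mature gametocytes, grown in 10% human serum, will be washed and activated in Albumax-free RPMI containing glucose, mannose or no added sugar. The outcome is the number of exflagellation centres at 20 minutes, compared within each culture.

Keep 0.1% human serum in every wash and activation medium. This adds about 5 µM glucose, far below the roughly 100 µM needed for half-maximal exflagellation. The customary 10% would supply enough glucose to make mannose look effective regardless. Omitting serum makes exflagellation erratic even with ample glucose, so a failure on mannose would mean little.

Because these values come from one strain tested with glucose, first confirm in three independent cultures that the sugar-free arm shows no exflagellation and the glucose arm matches a control containing glucose and 10% serum.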